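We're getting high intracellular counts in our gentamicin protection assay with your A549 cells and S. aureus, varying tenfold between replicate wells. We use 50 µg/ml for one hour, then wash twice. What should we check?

My best bet is surviving extracellular bacteria, because S. aureus clumps and sticks to plastic. Plate the final wash and run cell-free wells through the whole assay. Colonies from either point to incomplete killing, and a clean wash alone won't exclude attached survivors.

Wash before the gentamicin as well as afterwards, and use 100 µg/ml plus lysostaphin at 10 to 20 µg/ml for the hour, covering the well walls. Rinse three times before lysis. If survivors persist, check your strain's gentamicin MIC and try fresh stock.

Next, suspect clumping in the inoculum or lysate, especially if repeat dilution series from one well disagree. Use washed, well-vortexed exponential-phase bacteria from one master mix. Lyse in 0.1% Triton X-100 for ten minutes, pipette vigorously and change tips at every dilution.

Finally, look at the monolayers just before lysis. Patchy wells suggest toxin damage or rough washing, so try an MOI of about 10 for one hour, wash gently and avoid the edge wells.

If the controls are clean and replicates agree, the high counts may be real, since many strains invade A549 cells efficiently. Cytochalasin D at about 1 µg/ml, added 30 minutes beforehand and kept in during infection, should sharply reduce true uptake compared with a DMSO control.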